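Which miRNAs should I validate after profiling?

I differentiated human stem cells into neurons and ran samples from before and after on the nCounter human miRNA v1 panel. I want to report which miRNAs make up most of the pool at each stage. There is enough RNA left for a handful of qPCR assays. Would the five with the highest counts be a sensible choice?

Best answer: Those five cannot reveal what the panel missed. Include expected miRNAs that read low, especially miR-124. Limited evidence shows that v1 can overlook it even when it dominates neurons, which inflates every other share.

On the same RNA, also assay at least two anchors, meaning miRNAs that both platforms measure well. If miR-124 proves abundant but undercounted, estimate it in each sample as anchor counts × 2^(anchor Cq − miR-124 Cq), using positive-control-normalized counts. Average across anchors, substitute the result, and recalculate all shares. Mark it as an approximate, qPCR-derived value.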